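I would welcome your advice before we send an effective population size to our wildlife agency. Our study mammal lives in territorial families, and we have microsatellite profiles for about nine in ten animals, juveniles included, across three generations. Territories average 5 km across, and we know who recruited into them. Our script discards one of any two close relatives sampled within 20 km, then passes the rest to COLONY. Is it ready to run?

As written, it could give the agency a serious underestimate. With almost everyone genotyped, excluding kin beyond territory scale can lower sibship Ne, even though theory suggests that fewer siblings should raise it. In wolves the shortfall can exceed a third. Support is limited and the explanation uncertain, so check your own species.

Analyse each generation separately, and set the first-degree relatedness threshold using pairs simulated from your allele frequencies. Most importantly, change 20 km to about 5 km. Run full-likelihood COLONY with your species' mating system, keeping sample size of the same order as Ne. Add runs at 3, 10 and 20 km, alongside random subsamples of equal size, and report them all as sensitivity checks.

Then compute Ne = (kN − 1)/(k − 1 + V/k) from your recruitment records. Use territorial adults for N, and completed lives for the mean (k) and variance (V) of offspring that established territories. Adopt the distance that best follows this across generations. Pack number approximates this benchmark in European wolves, but your family count would need its own calibration.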